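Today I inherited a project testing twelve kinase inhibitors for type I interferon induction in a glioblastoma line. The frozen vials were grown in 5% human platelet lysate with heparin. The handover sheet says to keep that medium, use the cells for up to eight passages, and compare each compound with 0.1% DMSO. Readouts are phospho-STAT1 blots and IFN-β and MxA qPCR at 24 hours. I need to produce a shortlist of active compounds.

If I simply follow the sheet, I could label real inducers inactive. Platelet lysate can itself activate IRF3, IFN-β and MxA in glioblastoma cells, so my DMSO wells may already be stimulated. With added signal S and baseline B, fold change is 1 + S/B, and a fivefold higher baseline would turn sixfold into twofold. Dropping to 2.5% does not remove the signalling, and growth in lysate may falter well before passage eight.

I will thaw in lysate, then split into parallel lysate and heparin-free 10% fetal bovine serum (FBS) cultures. Two or three passages is my starting guess for adaptation. Next I will compare untreated cells at equal density at 24 hours, including FBS plus heparin, in three independent cultures. I will blot phospho-STAT1, total STAT1 and a loading control, and calculate every 2^(−ΔΔCt) against the FBS vehicle, since separate calibrators would conceal the shift.

Once the FBS baseline is low and stable, interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β, I will bank cells and screen in one FBS lot. The evidence rests on one line and one product, so equally low baselines and similar responses would let me keep lysate.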